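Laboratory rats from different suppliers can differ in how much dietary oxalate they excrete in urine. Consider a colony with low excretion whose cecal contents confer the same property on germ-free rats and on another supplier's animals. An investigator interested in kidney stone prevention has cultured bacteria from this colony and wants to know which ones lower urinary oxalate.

Screen in the original colony. Whole contents carry their own supporting species, so rats that respond to them may still lack the partners a single strain requires.

Abolish low excretion with an antibiotic that spares part of the community, stop the drug, and give one isolate per group. Keep untreated and antibiotic-only colony mates as saline-dosed controls. The share of the trait recovered is (isolate − antibiotic-only) / (untreated − antibiotic-only).

This reasoning rests on limited mouse evidence. In rats, first confirm that suppression outlasts the assay and that pooled isolates reverse it.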